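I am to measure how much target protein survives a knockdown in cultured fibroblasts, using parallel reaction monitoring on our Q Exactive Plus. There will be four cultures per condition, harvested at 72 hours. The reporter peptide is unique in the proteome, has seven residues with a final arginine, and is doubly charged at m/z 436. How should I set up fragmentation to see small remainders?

Most people would worry that a related protein supplies the same peptide, but its uniqueness disposes of that.

What does need thought is the intensity of a step that I would ordinarily leave on default. Once a treatment has made its product, any surplus is free to spoil it. I remember that DNA origami can finish folding in hours, and that days of further warmth mostly generate aggregates, probably as completed structures cling together.

My surplus would be collision energy, and my casualties the fragment ions. If I lose enough of those, residual protein will sink into the noise and the knockdown will look complete.

Origami gives me no numbers, but the known optimum for short, doubly charged, arginine-ended peptides on this machine is usually a direct energy of 10–12. The default normalized 27 works out at about 21, where useful fragments probably break up again.

I'll inject a standard at 10, which is as low as the instrument goes, then at 12, 14 and onward until the areas clearly shrink. I won't insist on a hump in the plot. A steady decline means that I write down "maximum at instrument limit". Then I'll choose a clean quantifier in fibroblast digest and test its best energy against the default in triplicate.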